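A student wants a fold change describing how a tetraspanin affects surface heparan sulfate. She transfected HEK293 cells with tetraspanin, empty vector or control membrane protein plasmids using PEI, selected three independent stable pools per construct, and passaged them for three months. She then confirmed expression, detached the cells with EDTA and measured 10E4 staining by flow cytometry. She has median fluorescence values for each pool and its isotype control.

Write the measured fluorescence as F = B + kHS. Here B is background, k converts surface heparan sulfate into signal, H is the resting level, and S is the fraction remaining after any loss caused by the delivery reagent.

With identical staining and instrument settings, subtracting background and dividing by empty vector removes B and k:

R = (H_test / H_vector) × (S_test / S_vector).

Shortly after PEI transfection, S can be below one because PEI promotes proteoglycan internalization. A protein that slows this loss makes the second factor exceed one, even at matched doses. Isolating H would then require untreated cells and a reagent verified to leave staining unchanged.

These pools, however, have grown for three months since exposure. Their surface proteoglycans have been replaced many times, so S equals one throughout, and R reduces to H_test / H_vector.

The usual ratio therefore answers her question. She should subtract each isotype median, take logs, and estimate the tetraspanin-minus-vector difference with a confidence interval across independent pools. Exponentiating gives the fold change. The same calculation for the control protein checks specificity.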